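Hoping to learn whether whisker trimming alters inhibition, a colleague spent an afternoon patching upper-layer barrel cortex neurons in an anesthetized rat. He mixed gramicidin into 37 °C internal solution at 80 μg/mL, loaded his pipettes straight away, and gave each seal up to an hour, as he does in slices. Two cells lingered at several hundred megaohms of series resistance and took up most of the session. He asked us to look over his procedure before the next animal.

The solution was fine, but those two cells probably cost him 100 unnecessary minutes. In living mouse cortex, this warm, fresh, strong preparation gives access in roughly 10 minutes, and patches that lag reportedly stay unusable. He should time each attempt from the seal, record when resistance steadies under 100 MΩ, and replace the pipette if it is higher at minute ten. The rule comes from modest experience in mice, so he should chart resistance in his first rats, following a few laggards further if successes arrive close to the cutoff.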